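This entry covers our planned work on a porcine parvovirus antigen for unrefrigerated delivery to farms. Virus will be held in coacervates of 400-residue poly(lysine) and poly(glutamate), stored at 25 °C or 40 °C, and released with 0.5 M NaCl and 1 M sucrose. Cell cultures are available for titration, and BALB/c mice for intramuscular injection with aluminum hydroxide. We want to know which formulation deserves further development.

Complete an unheated immunization before optimizing storage. This material raises less IgG than the same nominal dose of free virus, even while infectious. Expect a gap detectable by ELISA, without assuming its size. Titer also misleads in reverse, since heated free virus with no measurable infectivity still raises some IgG.

1. Look at the released material under a microscope at injection concentration. Our solution recovers about as much infectivity as 2 M NaCl yet leaves some droplets, so titer cannot demonstrate dissolution.

2. Immunize separate groups with unheated coacervate-derived virus, free virus in buffer, free virus in release solution, and polypeptides without virus. Keep alum equal throughout and antigen equal across the virus groups. This is the essential step, because it exposes the deficit and tests whether the solution alone contributes.

3. Assay serial serum dilutions against native antigen. Divide the coacervate group's geometric mean IgG titer by that of each free-virus group, and give confidence intervals. These ratios describe binding antibody and do not establish poorer neutralization or protection.

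4. Follow up a deficit by mixing equal antigen with alum in buffer, release solution, and release solution plus polypeptides. Pellet the alum and calculate adsorbed fraction = 1 − (supernatant antigen / total antigen). Run alum-free blanks, since droplets sediment too. This checks for poor adsorption, although masked epitopes or antigen held in droplets could also explain the gap.

5. Where release solution alone reduces adsorption or IgG, try dilution or exchange, watching for droplets re-forming at lower salt. Otherwise, try removing the polypeptides before adding alum, and measure the antigen lost. Shorter or charge-patterned chains may ease release, but shortening can sacrifice heat stability.

6. Immunize with the revised preparation, because none of these adjustments is assured to help.

Advance the formulation with the best confirmed antibody response to storage testing.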